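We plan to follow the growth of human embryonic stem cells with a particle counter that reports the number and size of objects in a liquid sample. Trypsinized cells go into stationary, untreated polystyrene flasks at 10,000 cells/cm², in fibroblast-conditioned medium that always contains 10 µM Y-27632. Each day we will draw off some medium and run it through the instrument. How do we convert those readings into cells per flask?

A liquid sample contains only unattached cells, and these cells will attach. Sustained ROCK inhibition by Y-27632 weakens their myosin II-dependent junctions and, in conditioned medium, lets them self-renew separately on untreated polystyrene. In mTeSR they would fail to attach, while on Matrigel they would form colonies.

Since total cells = floating cells + attached cells, multiplying your reading by the medium volume misses the growing population. Inspect the flask floor on days 2–3. At each time point, trypsinize a replicate flask, count the released cells, and record floating cells separately.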